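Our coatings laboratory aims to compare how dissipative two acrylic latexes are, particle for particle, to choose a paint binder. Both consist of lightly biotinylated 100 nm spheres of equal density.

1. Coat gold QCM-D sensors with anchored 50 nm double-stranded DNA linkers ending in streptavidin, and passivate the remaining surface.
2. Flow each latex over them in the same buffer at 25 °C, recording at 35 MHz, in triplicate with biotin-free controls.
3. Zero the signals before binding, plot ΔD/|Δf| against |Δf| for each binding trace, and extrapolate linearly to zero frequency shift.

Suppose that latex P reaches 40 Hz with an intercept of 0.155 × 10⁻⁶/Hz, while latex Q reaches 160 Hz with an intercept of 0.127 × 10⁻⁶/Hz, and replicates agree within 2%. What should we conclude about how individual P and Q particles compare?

The intercept for P is about 22% higher than that for Q, well beyond the 2% agreement between replicates, so I am not worried about random scatter. Size, density, linker, buffer and frequency are matched, and the biotin-free controls should expose nonspecific binding. What catches my attention is that one line is fitted over 40 Hz and the other over 160 Hz.

Extrapolating to zero is meant to recover the behaviour of an isolated particle, and the fitting range would not matter if the ratio fell linearly with frequency shift. I would not assume that here. A sphere held off an oscillating surface dissipates energy largely through the liquid moving around it. As neighbours arrive, they shield one another from that flow and the ratio drops, but later arrivals can change it less because the layer is already partly shielded. I would therefore expect a curve that falls steeply and then flattens.

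A straight line fitted far along such a curve has too shallow a slope and meets the axis too low. Q was followed four times as far, so it should suffer more, and it does have the lower intercept. Identical particles could produce this ordering simply because Q binds in greater numbers, perhaps through more accessible biotin or a higher concentration. Replicates would reproduce that bias faithfully.

A real difference remains possible, although light biotinylation makes differing numbers of tethers a less likely source. Acrylic spheres are also likely to be quite stiff at 35 MHz, so even a true difference in this ratio need not reflect losses inside the polymer or in a dried paint film.

I would conclude that these intercepts do not establish any difference between individual P and Q particles. I am confident of that, though less sure that curvature explains the whole gap. Overlay the existing traces and refit both over the same low range, within the first 40 Hz and omitting the noisy points nearest zero. If they coincide there, report the particles as indistinguishable by this measurement.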